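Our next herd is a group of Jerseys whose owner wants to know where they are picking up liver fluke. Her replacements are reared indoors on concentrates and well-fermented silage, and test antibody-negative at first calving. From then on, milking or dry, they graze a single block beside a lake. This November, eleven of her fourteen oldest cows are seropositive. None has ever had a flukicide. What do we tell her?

We tell her that the lakeside block is transmitting fluke.

Now, when would that answer be premature? It would be when cows had grazed infected land as heifers and gone untreated. A few surviving flukes can apparently keep many such animals positive for years, and you would need antibody levels, faecal tests and some negative animals to follow before blaming their present field.

But look at how these Jerseys started. They grew up indoors, they were negative at calving, and they have grazed only one place since. They had no earlier infection to bring along, and there is no separate dry-cow field to consider. Whether a particular cow caught her flukes this summer or three summers ago, she caught them by the lake.

So take the result at face value and get on with control. Walk the block, and fence off or drain the wet margins. Arrange treatment with a product permitted for dairy cows, observing its milk withdrawal rules. Then follow bulk milk antibodies to see whether the measures are working.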